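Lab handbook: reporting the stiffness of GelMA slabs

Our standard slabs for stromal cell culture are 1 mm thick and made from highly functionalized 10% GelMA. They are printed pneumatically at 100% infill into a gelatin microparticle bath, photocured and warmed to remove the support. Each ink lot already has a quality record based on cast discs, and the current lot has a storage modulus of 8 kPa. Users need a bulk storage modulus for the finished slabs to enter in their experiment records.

1. Divide the cast modulus by 15–20 for planning. For this lot, enter 0.4–0.5 kPa as an order-of-magnitude estimate and allow for lower values. Treating the slab as a slightly diluted, slightly porous casting predicts nearly 3 kPa and misses much of the softening. Bath particles are thought to enter the ink and leave pores on melting. The infill setting controls only where the nozzle travels.

2. Measure released slabs together with castings of the same ink. Load 8 mm punches between sandpaper-faced parallel plates and run both groups at 37 °C, 1% strain and 0.1 rad/s. Sandpaper limits slip, and matched conditions isolate the effect of fabrication, which can exceed that of supplier or degree of functionalization.

3. Repeat over three independent print batches and write down the extrusion pressure. Pneumatic flow can fluctuate, and close agreement among castings says little about variation among prints.

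4. Check swelling after one day at 37 °C in your culture medium. Divide wet mass by freeze-dried mass for both groups. Avoid substituting phosphate-buffered saline, which can inflate the result, particularly for prints. A roughly doubled ratio is consistent with a large stiffness loss. Do not derive a modulus from it by concentration-squared scaling, which accounts for only a fourfold drop.

5. Replace the estimate with your measurement and record the cast-to-printed ratio. The default factor has a thin evidence base, and dilution or weaker curing may contribute alongside pores. Recheck it after any change of supplier, lot or bath, and do not carry it over to other inks or printing in air.

6. Measure again during culture. Stem cells have little initial effect, but rapidly growing cultures can soften slabs markedly within a week. Report all values as bulk moduli, since cells may sense a different local stiffness.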